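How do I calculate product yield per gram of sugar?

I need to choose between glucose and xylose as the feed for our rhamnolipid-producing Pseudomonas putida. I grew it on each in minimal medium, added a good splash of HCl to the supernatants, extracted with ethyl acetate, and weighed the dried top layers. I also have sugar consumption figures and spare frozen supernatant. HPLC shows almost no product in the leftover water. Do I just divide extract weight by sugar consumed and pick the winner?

Best answer: People commonly take empty water as proof that the extract contains everything, but more than 98% can leave the water with only a quarter to two-thirds arriving in the solvent. The rest apparently lodges in an interphase, a layer between the liquids that is probably made of proteins and peptides. Its size depends on pH, so unmeasured splashes of acid could even reverse your ranking.

Repeat the workup with your spare material.

1. Set aside some of each supernatant for HPLC.
2. Titrate the remainder to pH 3.0 with HCl. This matters most, since the layer grows with either too much acid or too little. If you go past, come back with NaOH before adding solvent.
3. Add 10 mL of ethyl acetate per 50 mL and shake at about 250 rpm for half an hour at room temperature.
4. Centrifuge, examine the boundary, and read both volumes, because some solvent dissolves in water.
5. Draw off the clear top layer and save any interphase. A fresh solvent wash of it is sensible but unproven. Extracting the spent water again will not retrieve the loss.
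6. Assay the starting sample and both phases. Multiply concentrations by volumes to get S (start), A (aqueous) and O (organic).
7. Calculate recovery as O/S and removal as (S − A)/S. The gap estimates the trapped fraction. A fall in aqueous protein during extraction is supporting evidence.

The pH target rests on limited evidence, so check it for your strain and feeds with triplicates at pH 2, 3, 4 and 5. Keep whichever gives the highest recovery and cleanest boundary. Stay with minimal medium, as peptide-rich broth may form the layer despite adjustment.

Finally, divide S by the sugar consumed in the same culture volume, and choose your feed on that production yield. Substituting O gives the yield after extraction.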